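On a trace from the rat pons, a small notch in a spike suggests a noradrenergic neuron. Many putative neurons of that type lack it, however. If only notched cells are accepted, the final collection is too small and seems to prove that the notch is universal.

In computational drug screening, receptor models are often retained only if they hold a ligand as its crystal structure does. A rejected model may screen better, possibly because its pocket accommodates other compounds. In both cases, failing to look typical is confused with being false.

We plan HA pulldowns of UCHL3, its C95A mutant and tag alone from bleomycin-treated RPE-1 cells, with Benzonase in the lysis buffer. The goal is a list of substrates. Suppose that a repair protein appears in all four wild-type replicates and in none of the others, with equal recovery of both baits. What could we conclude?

The cases line up as follows.

- **The expected sign** is a notch, a crystal pose or, here, capture by inactive enzyme.
- **The casualty** is a smooth-spiked neuron, an unusual model or our repair protein.
- **The independent test** is anatomy, screening performance or a cleavage assay.

Concluding "not trapped, so not a substrate" could therefore cost us a real target. Ku80 shows this very binding pattern and is deubiquitylated by UCHL3 in vitro. The mutant probably misses it because it is already holding free ubiquitin.

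Count the protein as a candidate substrate on the strength of wild type versus tag. Confirm binding by reciprocal and endogenous immunoprecipitation. Then purify its ubiquitylated form, wash with 1 M NaCl, incubate with recombinant UCHL3 or tag alone, and blot for loss of ubiquitin.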